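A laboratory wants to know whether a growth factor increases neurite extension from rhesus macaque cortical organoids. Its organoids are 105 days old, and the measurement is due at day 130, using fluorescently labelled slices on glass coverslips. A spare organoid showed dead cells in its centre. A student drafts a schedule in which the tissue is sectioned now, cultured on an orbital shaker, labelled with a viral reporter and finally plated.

Question 1. Which change to the schedule matters most?

The student should postpone cutting until plating day, around day 125. Early slicing limits necrosis, but slices that float for even a few days can fail to stick to coated glass. The cut face may heal into a less adhesive surface, although that idea is untested. A dead core is easier to deal with because it tends to fall out, leaving a living ring that attaches and sprouts.

Question 2. How should the work be carried out?

First, keep the organoids whole and favour the smaller ones. Begin viral labelling on the intact tissue 48 hours before cutting.

Second, treat the coverslips overnight with 0.1 mg/mL poly-D-lysine, then rinse and dry them. On plating day, coat them for one hour at 37°C with equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV, and rinse with saline. Matrigel is an alternative, whereas laminin alone needs a pilot.

Third, embed the organoids in 3% low-melt agarose and cut 200–250 µm sections in ice-cold buffered saline.

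Fourth, give the sections only 1–3 hours in the incubator.

Fifth, pick slices with healthy rims, including those with holes. Place them on the glass with a wide-bore tip, add medium gently, and refresh it after two days.

Question 3. How can the student tell whether it is working?

Slices should stay in place at that first feed, and processes and cells should appear within about four days. Staining is needed because astrocyte processes can pass for neurites. If slices lift, the student should examine the time since cutting before altering the coating.

The evidence is qualitative, gives no exact deadline, and needs confirming in this macaque tissue. Before accepting a delay, the student should compare attachment of delayed and same-day slices from one batch, keeping some whole organoids in reserve.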